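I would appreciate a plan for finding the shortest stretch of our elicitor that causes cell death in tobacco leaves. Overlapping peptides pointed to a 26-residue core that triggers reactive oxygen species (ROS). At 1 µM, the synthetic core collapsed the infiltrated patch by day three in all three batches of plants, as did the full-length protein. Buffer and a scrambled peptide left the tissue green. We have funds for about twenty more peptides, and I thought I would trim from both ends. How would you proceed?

Go ahead with synthetic truncations. Peptides mislead when a free segment triggers ROS but fails to kill, although it would kill attached to a carrier such as His-tagged maltose-binding protein. Death must then be mapped with fusions. Your synthetic core already kills reliably at 1 µM, with clean controls, so peptides suit this job.

First, order a series shortened from the N terminus by two, four, six and eight residues, and a matching series shortened from the C terminus. Keep the purity, salt form and terminal chemistry the same as for your working core, and ask for confirmation of each mass.

Second, dissolve the peptides in the same way, check that they are fully in solution, and dilute them to 1 µM using their net peptide content.

Third, infiltrate leaves of similar age. Put the 26-residue core and a negative control on each leaf, and rotate the positions of the treatments. Score coded patches on days two to five in three independent experiments. Count a truncation as inactive under these conditions when it repeatedly resembles the negative control while the core kills on the same leaf.

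Fourth, refine each boundary in single-residue steps. Then synthesize the segment with both ends trimmed and test it, because deletions tolerated separately may not be tolerated together. If it fails, restore residues until killing returns.

Fifth, run a dilution series of the shortest active peptide beside the original core. This will show whether trimming has cost potency that a single dose concealed.

Sixth, test the boundary peptides in your luminol leaf-disc assay at 1 µM, retesting negatives at 10 µM. The limits for ROS and death need not coincide exactly.

Finally, report your result as the shortest free synthetic peptide that causes visible death in tobacco at 1 µM, and give the ROS minimum separately with its own dose.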